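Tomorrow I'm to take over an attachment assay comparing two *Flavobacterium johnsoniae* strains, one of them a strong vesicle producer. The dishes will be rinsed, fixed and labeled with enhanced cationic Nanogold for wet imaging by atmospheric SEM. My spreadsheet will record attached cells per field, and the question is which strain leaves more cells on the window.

A hurried caption saying "no vesicles present" would be unjustified, because gold leaves released vesicles indistinct even when the bacteria look sharp. If I were counting vesicles, I'd follow it with the full modified NCMIR counterstain.

But my spreadsheet asks for attached cells. Gold outlines their outer membranes clearly, and faint vesicles won't alter that tally, so another night of staining is unnecessary. I'll keep the gold-only preparation, sample fields the same way for both strains, and report cells per unit area.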